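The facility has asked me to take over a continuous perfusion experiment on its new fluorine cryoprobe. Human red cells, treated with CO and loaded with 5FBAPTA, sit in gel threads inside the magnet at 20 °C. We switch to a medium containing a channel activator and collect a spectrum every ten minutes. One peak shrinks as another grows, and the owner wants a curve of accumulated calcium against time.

A better probe leaves the chemistry inside these cells unchanged. I still expect some calcium complex to associate with protein and broaden out of sight at this temperature, taking perhaps a third of the chelated calcium with it. The live bound fractions are thus likely to be minimum values.

For actual amounts, I need parallel preparations stopped at several times, including zero, with and without activator. I'll free the cells from the gel, wash them in saline lacking calcium, and make freeze-thaw lysates. Merely warming the perfusion would leave the extra signal poorly defined.

Each lysate goes into the magnet at 37 °C with a long relaxation delay. The crucial job is to preserve and fit the hump around 7.3 ppm, which automatic baseline correction could erase. Accumulation is the change in total chelator × (hump + 5.8 ppm area)/(sum of all three areas), with the total calibrated by adding known chelator salt.

Because the hump's assignment is tentative, I'll test whether an ionophore enlarges it. I won't rescale the live curve by an assumed factor.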